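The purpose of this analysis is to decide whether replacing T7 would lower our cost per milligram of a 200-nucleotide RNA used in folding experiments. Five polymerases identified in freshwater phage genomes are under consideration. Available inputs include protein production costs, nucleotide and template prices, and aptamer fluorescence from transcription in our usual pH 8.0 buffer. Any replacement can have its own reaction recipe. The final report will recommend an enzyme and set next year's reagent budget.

Costing will wait for yields at pH 6.5. Some phage polymerases crest steeply there, so existing readings could inflate their cost per milligram roughly two- to sixfold. A check at neutrality is insufficient, and the effect is too sparsely documented to assume a correction factor.

We will run every enzyme, including T7, in 40 mM MES at 6.5 and HEPES at 7.5 and 8.0, reading fluorescence after dilution into a shared neutral buffer. At each enzyme's best pH, we will make the target RNA and calculate unit cost as reaction cost ÷ (purified milligrams × full-length fraction).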